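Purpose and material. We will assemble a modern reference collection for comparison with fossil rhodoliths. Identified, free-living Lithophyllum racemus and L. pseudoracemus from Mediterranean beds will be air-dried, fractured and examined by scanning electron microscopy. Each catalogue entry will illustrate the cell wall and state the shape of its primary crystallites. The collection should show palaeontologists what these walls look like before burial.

Analysis. Entries will be organised by tissue, and comparisons will match tissues. Within an individual of these species, hypothallial crystallites are regular rhomboidal plates, whereas perithallial and often epithallial ones are irregular. A single reference image could therefore make a tissue difference appear taxonomic.

Why do the tissues differ? Dissolution and recrystallization might obscure the perithallial plates, or fracturing might expose each tissue differently. The cause is unsettled, and matching tissues is necessary under either explanation.

Since results are inconsistent across laboratories, we will first verify the pattern in a few reference specimens. Walls between adjoining filaments will be imaged in all three tissues, with fracture and magnification held constant. A reader blind to tissue will score them, and we will compare the frequencies of clear rhomboids.

Routine scoring will use face-on outer crystallites in epithallial and meristem walls, accepting distinct rhomboids. Wherever these are indistinct, we will try the hypothallus, beginning over old conceptacles, before entering any absence in the catalogue.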